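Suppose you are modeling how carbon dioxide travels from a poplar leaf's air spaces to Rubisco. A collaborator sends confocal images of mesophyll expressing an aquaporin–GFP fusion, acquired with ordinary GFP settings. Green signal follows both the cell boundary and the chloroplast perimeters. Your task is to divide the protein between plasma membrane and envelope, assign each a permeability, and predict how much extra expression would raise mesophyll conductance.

The tempting move is to divide the protein in proportion to brightness. But those perimeters may be the chloroplasts' own fluorescence, which can reach the green channel however distant chlorophyll's main peak seems. You would then be modeling a transport route that might not exist.

So ask your collaborator for matched images of untagged leaves and, above all, for green-channel lifetime maps of the tagged ones. Use the labeled cell boundary to define GFP's lifetime, normally two to three nanoseconds, and the chloroplast interior to define the background, normally shorter. Then see whether the perimeter contains the GFP component. Unmixing with GFP and unlabeled chloroplast spectra can serve instead. You cannot borrow a correction factor, because the evidence for this artifact is only qualitative.

If no GFP is detected, omit the fusion's envelope term, noting that traces remain possible. If GFP is present, use markers or immunogold to distinguish envelope from neighboring cytosol and membranes. Even then, measure conductance independently, since adding aquaporins can leave it without detectable change.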